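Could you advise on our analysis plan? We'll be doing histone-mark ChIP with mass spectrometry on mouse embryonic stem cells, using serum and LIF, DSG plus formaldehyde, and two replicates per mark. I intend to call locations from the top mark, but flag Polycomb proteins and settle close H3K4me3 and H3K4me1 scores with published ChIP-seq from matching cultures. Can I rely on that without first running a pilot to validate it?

Yes. Yours are the conditions in which the top mark agrees with ChIP-seq for most proteins checked but wrongly sends PRC2 to enhancers on a slim H3K4me1 lead. ChIP-seq reads genomic position directly and places the complex at promoters. That slim lead might point the other way in your samples, but your plan handles a close score in either direction.

Everything you need will come from the main experiment:

1. Prepare the Polycomb list in advance, including Suz12, Ezh2, Jarid2, Mtf2 and Cbx7.
2. Tabulate H3K4me3 divided by H3K4me1 for all proteins, replicate by replicate.
3. Confirm that Polr2a and Esrrb give distinct ratios. If they don't, sort out the pulldowns before interpreting anything.
4. Let a decisive H3K4me3 preference stand for PRC2. Otherwise, use its ChIP-seq location.
5. Take your initial definition of "close" from the margins of any calls that the published profiles contradict.

Go straight to the full experiment, keep the other clear calls, and describe a close one as ambiguous whenever ChIP-seq also fails to separate the marks.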